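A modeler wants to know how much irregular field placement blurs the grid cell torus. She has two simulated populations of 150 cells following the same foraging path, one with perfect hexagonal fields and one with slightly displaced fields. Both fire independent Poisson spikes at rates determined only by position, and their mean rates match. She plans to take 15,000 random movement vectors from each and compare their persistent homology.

The right sample follows from how activity peaks arise. In recordings, they probably reflect shared oscillations and carry reliable patterns, while in plain Poisson data they reflect chance spikes. Random sampling therefore tilts a comparison between those two kinds of data toward the Poisson side.

Here both populations are Poisson, with rates that depend on position alone. Neither has rhythmic peaks for a random draw to dilute, so her plan is sound. She should draw the 15,000 random vectors from each, process them identically, and compare the H1 and H2 bars over repeated simulations.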